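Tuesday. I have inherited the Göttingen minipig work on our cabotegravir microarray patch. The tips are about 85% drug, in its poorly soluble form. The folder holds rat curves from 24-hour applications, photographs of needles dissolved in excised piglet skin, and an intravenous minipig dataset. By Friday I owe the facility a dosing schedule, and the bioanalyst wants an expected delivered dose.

My first thought is to copy the rat schedule and shave something off for insertion. But what actually leaves drug behind? The tips must take up water and part from the backing. Our piglet skin sat in buffer, and rat skin is thin. Living minipig skin is thick and won't sweat under a dressing, so this could take days. I might peel off nearly the whole dose.

I'll request a live pilot at 24, 48 and 72 hours with our final dressing. Support for 48 hours is slim, so I can't simply assume it.

I need microscopy of used patches, assays of patches, dressings and wipes, and ideally insertion imaging to exclude shallow penetration. Bleeds go just before and shortly after removal, daily through week one, then weekly. I'll pick the shortest tolerated wear where tips have vanished, residue stops falling and plasma drug persists.

For dose, I'll deconvolve against the intravenous curves and assay site skin for what remains. Load minus residue gives me only a maximum. Meanwhile, the bioanalyst should prepare for anything from under 1% to roughly 60% delivery.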